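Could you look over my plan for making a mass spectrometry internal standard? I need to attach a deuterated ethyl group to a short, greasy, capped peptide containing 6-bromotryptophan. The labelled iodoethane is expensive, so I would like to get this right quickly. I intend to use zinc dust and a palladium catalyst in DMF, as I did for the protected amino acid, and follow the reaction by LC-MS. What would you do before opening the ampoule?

Test whether the peptide dissolves at reaction concentration. Your amino acid is a poor guide, because greasy peptides can remain suspended in DMF, couple sluggishly and swap bromine for hydrogen. If it dissolves badly, rehearse with unlabelled iodoethane in dry DMF/DMSO at both 3:2 and 3:1, since these proportions have little testing behind them. DMSO brings the peptide into solution without stopping the Negishi coupling, though it works better as the minor component than alone. Commit your label to whichever mixture gives the larger product peak and less debrominated material.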